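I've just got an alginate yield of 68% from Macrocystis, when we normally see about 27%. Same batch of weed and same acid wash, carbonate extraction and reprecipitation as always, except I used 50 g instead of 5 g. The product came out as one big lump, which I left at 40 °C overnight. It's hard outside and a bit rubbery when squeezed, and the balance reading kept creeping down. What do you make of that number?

Most of the excess is almost certainly trapped water, or ethanol if you precipitated with it. A big lump forms a hard skin that seals in the liquid, which explains the rubbery centre, and the falling balance reading shows it was still evaporating. At your usual yield you would have 13.5 g, so about 20 g of your 34 g is probably liquid.

Cut it open, and expect a damp or gelatinous core. Chop or blend the whole lump to pieces of 2 mm or less, soak them in 96% ethanol for two changes of 30 minutes and press them out. Let the ethanol evaporate in a fume hood, then dry in a thin layer at 40 °C, ideally under vacuum, until weighings a few hours apart agree within 0.5%. Cool in a desiccator each time. For a quicker answer, dry a weighed, ethanol-free wedge, finely chopped, at 105 °C, and discard it afterwards.

If the dry yield stays much above 30 to 35%, the lump probably trapped salts too. Compare its ash with a normal batch, and if it is high, redissolve, reprecipitate and wash with 70% ethanol.

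Next time, add the solution in a thin stream with vigorous stirring and tease the fibres apart before drying, keeping the layer as thin as in your 5 g preps.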